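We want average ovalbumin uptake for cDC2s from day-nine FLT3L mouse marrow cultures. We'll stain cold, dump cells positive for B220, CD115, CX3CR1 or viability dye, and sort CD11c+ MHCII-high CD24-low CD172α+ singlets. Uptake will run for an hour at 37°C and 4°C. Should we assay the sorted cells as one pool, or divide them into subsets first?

Surface sticking is the obvious concern, but your 4°C sample accounts for it. Pooling raises a different question, because an average misleads when the identifying markers also admit another population that behaves differently. In these cultures, half the conventional cDC2 gate can be precursors that gorge on antigen yet prime weakly, inflating apparent cDC2 uptake.

That requires the precursors to reach your tube. They are CD115+ CX3CR1+, so your dump channel already discards them, leaving functional cDC2s. CD83 would divide these into mature and immature cells, but you want their overall average. Assay them as one pool, subtract the cold signal from the warm, and report the difference as cDC2 uptake.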